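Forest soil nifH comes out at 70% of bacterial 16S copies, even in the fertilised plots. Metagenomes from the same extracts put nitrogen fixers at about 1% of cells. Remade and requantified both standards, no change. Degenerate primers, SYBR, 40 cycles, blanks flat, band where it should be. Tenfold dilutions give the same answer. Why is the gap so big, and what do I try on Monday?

Your primers are most likely counting things other than nifH, and I'd trust the metagenomes. Degenerate sets can amplify relatives such as bchL and bchX, as well as unrelated DNA, at the expected size. Since cells often carry several 16S copies, the gap is even bigger than seventyfold.

Primer bias comes next. A nifH standard that primes poorly inflates every sample, however accurately it is quantified, as can a supercoiled plasmid. Your 16S assay could also read low. The metagenome search may miss divergent genes, but hardly enough to explain this.

On Monday, send products from three fertilised and three control plots for amplicon sequencing, then classify the translated reads against NifH and its homologues. Meanwhile, compare sample and standard melt curves, and run an annealing gradient with half the primer, including DNA from a known fixer and a nonfixer such as E. coli. Check 16S copies per nanogram too, as values far below 100,000 point towards that assay.

If the reads are mostly off target, try another pair, such as IGK3/DVV or PolF/PolR, and sequence again before trusting it. If they are true nifH, use a linear standard matching a dominant soil sequence. Your fallback is metagenomic nifH, nifD and nifK normalised to single copy genes.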